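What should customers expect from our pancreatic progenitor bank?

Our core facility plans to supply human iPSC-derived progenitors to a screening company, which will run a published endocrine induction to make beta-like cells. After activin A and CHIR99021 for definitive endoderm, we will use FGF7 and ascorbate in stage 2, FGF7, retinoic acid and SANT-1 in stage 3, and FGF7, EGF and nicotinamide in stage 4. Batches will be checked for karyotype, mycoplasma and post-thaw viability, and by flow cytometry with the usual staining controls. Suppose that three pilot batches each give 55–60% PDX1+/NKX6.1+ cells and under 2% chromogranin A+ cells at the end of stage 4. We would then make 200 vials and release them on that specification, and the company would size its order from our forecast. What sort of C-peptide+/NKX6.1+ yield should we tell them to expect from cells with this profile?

Your 55 to 60% figure describes the cells entering endocrine induction, and several large, unmeasured factors lie between that and a beta-like cell. To illustrate, if a quarter of those progenitors converted and all populations survived equally, the product would be about 15% C-peptide+/NKX6.1+. If two thirds converted, it would be nearly 40%. Now allow for between 20 and 60% of the cells remaining after thawing, aggregation and induction. A million banked cells could then give anywhere from about 30,000 to 240,000 target cells. Those inputs are only assumptions, but that eightfold spread dwarfs the five-point spread among your pilots.

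The flow measurement itself is not my worry, given your controls and three consistent batches. Karyotype and mycoplasma testing cover other important failures. Post-thaw viability helps too, although cells that exclude dye on thawing can still die over the next day or two. Low chromogranin A shows that few cells have differentiated prematurely, but it cannot show that the rest will respond when asked.

The larger uncertainty is whether the published conversion rate applies to your cells. PDX1 and NKX6.1 can be reached through different signalling histories, and cells sharing those markers may differ in how readily they activate NGN3 and what they become afterwards. Your recipe uses EGF and nicotinamide and lists no BMP inhibitor or PKC activator, whereas many endocrine protocols were tuned on progenitors exposed to one or both. That does not make yours defective, but they could remain progenitors, turn ductal, or produce a large share of enterochromaffin-like cells, which can also express NKX6.1. Your iPSC line and the freezing step add further differences. Three matching pilots show that you reproduce the marker profile, while all three could share the same limitation.

I am confident that this profile alone cannot support a forecast tight enough to size an order, so I would not quote a yield yet. Before making the 200 vials, have the company run its exact induction on thawed vials from all three pilots, measuring both the C-peptide+/NKX6.1+ percentage and the number of those cells recovered per vial. That costs a few vials and a few weeks. Base the forecast on the lower end of those results, and make the same test part of releasing the full bank.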